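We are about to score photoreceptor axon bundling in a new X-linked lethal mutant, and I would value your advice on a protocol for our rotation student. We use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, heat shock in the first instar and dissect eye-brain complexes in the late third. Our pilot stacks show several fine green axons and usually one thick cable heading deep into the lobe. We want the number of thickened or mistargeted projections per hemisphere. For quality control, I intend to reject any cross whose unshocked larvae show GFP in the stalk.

Change that rejection rule first, because it would discard good crosses. Bolwig's nerve, the optic nerve of the larva, is GFP-positive in this genotype despite Tub-Gal80. It is very likely your thick cable, and including it would add one abnormal projection to every hemisphere. With only a few clonal axons per sample, that could be your entire phenotype.

Give your student these steps.

1. Examine unshocked larvae carrying all the MARCM components. A clone-free sample should have one green bundle passing through the stalk into the lobe and no labeled retinal growth cones in the lamina or medulla. GFP-negative larvae are no substitute, as they show only autofluorescence.
2. Find the nerve before scoring anything else in a stack. It starts near the mouth hooks, crosses the eye-antennal disc, follows the stalk and terminates in the larval optic neuropil. None of its cell bodies lie in the disc. Omit it from every count and thickness measurement.
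3. If the nerve is absent, look for a torn preparation, a stack that is too shallow, or a missing driver or reporter.
4. Keep clones sparse and capture the whole disc, stalk and lobe. Accept an axon only when it connects to a green cell body in the disc.
5. Establish identity with nuclear Senseless for R8 or Ro-tau-lacZ for R2-R5. The latter also marks the nerve, so a deep bundle with both labels does not prove a targeting error.
6. Apply the same rules to wild-type FRT19A clones. A few R2-R5 axons close to the nerve enter the medulla even in normal animals.
7. Verify that samples without green disc cells score zero. Suspect missing Gal80 when the entire photoreceptor field is green.

The expectation that the nerve is labeled rests on limited, qualitative evidence, and the reason it escapes repression is untested. Repeat the first step whenever you change the driver, Gal80 insertion or stage.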